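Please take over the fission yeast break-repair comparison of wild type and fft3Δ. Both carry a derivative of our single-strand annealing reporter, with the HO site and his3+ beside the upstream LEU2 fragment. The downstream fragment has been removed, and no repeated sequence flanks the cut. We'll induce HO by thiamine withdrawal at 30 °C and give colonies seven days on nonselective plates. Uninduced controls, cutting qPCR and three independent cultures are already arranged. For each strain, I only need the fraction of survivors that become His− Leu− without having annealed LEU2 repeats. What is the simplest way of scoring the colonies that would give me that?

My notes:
I need to count survivors that are His−, are Leu− and have not annealed LEU2 repeats. With the parent reporter, I would have to distinguish annealing products from other ways of losing his3+. This derivative has no downstream fragment and no other flanking repeat, so the upstream fragment has nothing to anneal with. The construct may already satisfy two of my three conditions.

Could another sequence stand in as a partner? The native leu1 gene encodes the equivalent enzyme, but LEU2 comes from budding yeast and is too diverged to be a credible substrate, nor does leu1 provide a flanking repeat. Deleting fft3 may change how far resection travels, and therefore how often his3+ is lost, but no amount of resection can expose a fragment that has been removed. Junction PCR would only confirm the strain design.

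Would a plate lacking leucine tell me anything? The reporter relies on a leucine-requiring host, and one incomplete LEU2 fragment cannot complement that. The cells start Leu− and have no realistic repair route to Leu+. Rare reversion of the host allele would be far too infrequent to move this fraction. His− colonies could arise through deletions, end joining after resection or larger rearrangements, but all of those belong in the requested number, so I need not separate them.

That leaves the denominator. Uncut cells will survive as His+, and unequal cutting could mimic a difference in repair, but the qPCR already addresses that, while the uninduced controls reveal prior marker loss. Seven days without selection gives slow growers a fair chance to appear.

I will replica-plate the survivors onto medium lacking histidine, with leucine and the usual other supplements including thiamine, and divide the colonies that fail to grow by the total on the master plate, culture by culture. I am confident that this His− fraction is the number wanted for each strain, with no further scoring.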